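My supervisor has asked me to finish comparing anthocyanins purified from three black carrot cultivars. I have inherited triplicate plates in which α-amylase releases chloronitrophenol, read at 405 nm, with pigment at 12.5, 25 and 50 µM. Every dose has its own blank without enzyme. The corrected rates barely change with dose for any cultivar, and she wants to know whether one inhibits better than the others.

Flat curves like mine can arise when black carrot material slows the enzyme while inflating the apparent product signal, which enzyme-free blanks leave uncorrected. True inactivity looks identical, and evidence across labs is mixed, so I need my own check.

I'll use single-injection calorimetry, delivering amylase to about 5 nM into 1 mM substrate at 37 °C. Each cultivar gets runs at 100 and 25 µM against a pigment-free control. Reduced early power and a delayed finish, with comparable total heat, mean inhibition. If I see that at 25 µM, I'll rank from the calorimeter.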